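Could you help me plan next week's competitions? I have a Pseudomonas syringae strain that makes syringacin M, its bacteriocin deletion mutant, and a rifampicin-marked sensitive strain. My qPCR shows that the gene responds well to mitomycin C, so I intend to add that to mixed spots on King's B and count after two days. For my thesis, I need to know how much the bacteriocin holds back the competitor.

Adding mitomycin C is the standard move, but it can raise transcription without producing any suppression. Syringacin M has no known dedicated lysis gene and probably stays inside the cells. Release it by drying an established mixture, then let the survivors regrow.

On Monday, adjust washed cultures to OD600 0.01 and pair your sensitive strain 1:1 with producer or mutant. Spot 5 µL onto 6 mm paper discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. Grow for 16 hours at 28°C.

On Tuesday, dry the discs for 4 hours at room temperature in an open dish sealed in a box with saturated MgCl₂. Keep undried controls for both pairings. Move the discs, unrinsed, to fresh overlay plates at 28°C.

On Wednesday, 48 hours after spotting, count selectively and calculate log10(sensitive CFU with mutant / sensitive CFU with producer). Expect a positive value only for dried discs. Support comes from just one strain pair, so let your undried controls tell you whether yours behaves similarly.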